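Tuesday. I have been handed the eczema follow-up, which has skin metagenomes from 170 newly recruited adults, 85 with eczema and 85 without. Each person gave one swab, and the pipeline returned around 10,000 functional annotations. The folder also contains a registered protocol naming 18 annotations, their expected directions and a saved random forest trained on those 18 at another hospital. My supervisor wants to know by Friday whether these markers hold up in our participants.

My first question is whether I will be choosing any features. If I were taking knee-point selections from several splits and intersecting them, a wobbly ranking could wipe out the list without denting accuracy. I would then start from Gini averaged across about 20 forests, which tends to give more repeatable selections than SHAP. Labs disagree on that advantage, so I would verify it by comparing selection frequencies on matching splits. I would also look back through the pruning rounds, since an easy classification can conceal the loss of informative features.

But the protocol already names the 18, and our participants had no part in choosing them. I have nothing to rank, prune or intersect. This is ordinary external validation, and I can proceed in the usual way.

1. I will match the original database version and normalization, so that each annotation means the same thing at both hospitals.
2. I will apply the registered quality criteria before looking at diagnoses, and record every exclusion.
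3. I will check whether eczema status is entangled with sequencing batch or swab site, since either could mimic a disease signal.
4. I will run the saved forest once, without retraining, and calculate its AUC. For a 95% interval, I will resample participants within each group 2,000 times and take the 2.5th and 97.5th percentiles.
5. I will compare each named annotation between groups with the protocol's test, or a Wilcoxon rank-sum test if it specifies none, and apply Holm's correction across the 18.
6. I will tabulate all 18 effects with intervals, marking whether each points in the expected direction.

Because these people influenced neither the panel nor the model, the AUC carries no optimism from selection. If some markers fail, I will report them as they stand. Swapping in better-looking annotations would start a new discovery project, which would need another cohort.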